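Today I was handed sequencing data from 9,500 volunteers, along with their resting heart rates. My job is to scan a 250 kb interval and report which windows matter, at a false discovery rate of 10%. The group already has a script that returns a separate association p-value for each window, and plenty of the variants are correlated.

Most people would reach for 50-state hidden Markov model knockoffs as controls and trust the target. With marginal p-values like ours, that can let too many false windows through, even after discarding rare variants. I will use sequential regression knockoffs, which are better supported for this score, but I still need to test the combination. I will run hundreds of traits with planted causal variants through the pipeline on our genotypes. Only if the falsely selected fraction averages 10% or less, counting empty runs as zero, will I claim control.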